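**When a weak result means too much treatment**

A chemist who sees little product after tagging ketones in natural organic matter may hastily conclude that more reagent is needed. Yet conversion with ammonium acetate and cyanoborohydride peaks at an intermediate dose. For unknown reasons, a large excess gives almost as little as a shortage.

Adult lung organoids can also be driven too hard. Withdrawing growth signals while adding a differentiation drug gives strong markers of gas-exchanging cells, but can leave unhealthy clumps that yield few intact cells. Nobody knows why. In both cases, the most forceful recipe gives less of what is needed.

**Worked case**

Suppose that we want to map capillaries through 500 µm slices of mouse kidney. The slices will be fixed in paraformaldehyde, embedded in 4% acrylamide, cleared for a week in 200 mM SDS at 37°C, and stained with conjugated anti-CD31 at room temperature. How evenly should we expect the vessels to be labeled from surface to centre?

The plan gives one step a generous dose with no milder comparison, and such steps can run past their best yield. Days in SDS correspond to the reagent dose, and transparency, like the organoid markers, may impress while the usable product declines. We should suspect a dim centre, which could be mistaken for sparse vessels or a need for further clearing. The chemist can gain product by waiting longer, but here time is itself the dose.

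In 500 µm acrylamide-embedded brain sections in this bath, labeling can be best after one to two days and shallower by three, probably because epitopes are damaged. Laboratories disagree, and kidney may have a different optimum. Clear slices from three mice for one, two, three and seven days. Stain for 18–24 hours, image identically, and plot background-corrected signal against depth. Adopt the time that carries bright CD31 labeling deepest, and confirm that the full staining schedule reaches the centre.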